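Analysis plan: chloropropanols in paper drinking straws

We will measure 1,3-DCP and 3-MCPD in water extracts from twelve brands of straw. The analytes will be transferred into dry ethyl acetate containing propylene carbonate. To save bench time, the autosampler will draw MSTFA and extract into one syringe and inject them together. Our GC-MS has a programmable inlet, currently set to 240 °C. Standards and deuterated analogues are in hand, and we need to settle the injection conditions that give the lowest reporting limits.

We will lower the inlet to 100 °C, because MSTFA boils near 130 °C and probably leaves a hot liner before finishing the reaction. Even then, we expect under half the response of a fully derivatized standard. We will next try starting at 60 °C and ramping at 2 °C/s to 250 °C, with 120 seconds splitless, which may give half to most of that response. Because results differ between laboratories, we will check both settings against a replicated 50–250 °C scan, choosing by the limiting analyte's absolute area and precision.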